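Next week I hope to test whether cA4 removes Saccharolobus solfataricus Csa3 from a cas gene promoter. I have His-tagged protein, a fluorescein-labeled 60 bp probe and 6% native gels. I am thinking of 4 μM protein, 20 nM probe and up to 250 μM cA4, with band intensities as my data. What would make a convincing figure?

Most people would plot free probe against cA4 and add a ligand-binding mutant as the control. Neither establishes release here. Micromolar Csa3 precipitates with DNA, and cA4 prevents this, which probably accounts for the stronger free band. The mutant would fail to respond under either explanation.

Make the first panel an uncropped gel showing your promoter and an unrelated 60-mer at equal input, with and without cA4. Beneath it, plot free, complex, well and smear signals, each divided by the DNA-only lane's total, plus the missing remainder. Expect the faint complex to persist as free probe climbs.

Make the second panel affinity in cleared solution. After a 5-minute spin at 6000 rpm, check protein and DNA recovery. If it is poor, try less protein and check again. Then run thermophoresis titrations of both DNAs with buffer, excess cA4 and a nonbinding analogue.

Write "release" only if cA4 increases promoter Kd by more than replicate error and the analogue can explain. Otherwise report extra free probe with no detectable change in affinity.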